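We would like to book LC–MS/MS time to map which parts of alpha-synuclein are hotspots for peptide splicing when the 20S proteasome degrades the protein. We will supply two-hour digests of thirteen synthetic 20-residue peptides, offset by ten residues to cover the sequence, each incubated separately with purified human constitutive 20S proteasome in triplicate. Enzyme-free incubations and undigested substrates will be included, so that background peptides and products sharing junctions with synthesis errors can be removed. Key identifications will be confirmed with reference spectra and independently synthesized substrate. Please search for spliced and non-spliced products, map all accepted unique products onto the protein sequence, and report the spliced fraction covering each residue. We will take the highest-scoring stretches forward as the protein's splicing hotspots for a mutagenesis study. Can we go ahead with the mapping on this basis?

My first worry with spliced peptides would be synthesis errors masquerading as products, since even a one percent impurity could rival a real splice product. Your undigested substrates, enzyme-free incubations and independent resynthesis deal with that well. Thirteen peptides also cover all 140 residues, and using a fraction partly offsets the first and last ten being covered only once.

I am more troubled when I count the ends. The protein has two, while your set has 26, of which 24 are artificial. Every internal residue lies within about five positions of an end in one of its two peptides. Splicing happens when a fragment's amino terminus attacks another fragment still attached to the catalytic threonine, so ready-made ends supply partners that the protein would have to generate by cleavage, and might never generate at all.

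The available partners change too. Of nearly 10,000 residue pairs in the protein, only about 1,900 ever share a tube. Nearby partners are probably favoured, so I would not conclude that four fifths of the products are lost, but all distant joins are excluded. Meanwhile, a concentrated solution of one 20-mer may encourage joins between copies of itself. Each peptide will also enter the proteasome and be consumed at its own rate, so two hours could mean light digestion for one and repeated recutting for another.

I therefore expect a reproducible map of these peptides, with a substantial risk that its peaks differ from the protein's. Some local sequence preferences should carry over, but neither triplicates nor reference spectra can tell me which, and mutagenesis is an expensive way to find out.

Fortunately, alpha-synuclein is disordered, and the 20S proteasome degrades it without ubiquitin or an unfolding partner. At about 14.5 kDa, a 100 microlitre reaction at 10 micromolar needs only around 15 micrograms, so material is hardly an obstacle.

I am fairly sure the substrate should change before you book. I would map triplicate digests of full-length recombinant alpha-synuclein, keeping your background controls and reference spectra, and use a short pilot time course to choose a point when some intact protein remains.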